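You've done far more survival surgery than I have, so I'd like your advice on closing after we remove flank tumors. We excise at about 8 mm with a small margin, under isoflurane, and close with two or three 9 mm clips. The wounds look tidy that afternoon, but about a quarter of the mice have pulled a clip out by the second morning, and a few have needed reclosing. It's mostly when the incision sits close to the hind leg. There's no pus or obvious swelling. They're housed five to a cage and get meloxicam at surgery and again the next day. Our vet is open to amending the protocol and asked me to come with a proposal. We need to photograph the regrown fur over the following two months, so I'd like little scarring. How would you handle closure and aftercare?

I'd propose a buried absorbable suture closure with a little tissue adhesive. Failures near the hind leg point mainly to tension and movement, and 9 mm clips are bulky enough there to catch and invite chewing. Without pus or swelling, infection is unlikely.

Orient the ellipse so the edges meet most easily, and bluntly loosen the surrounding skin. Place interrupted, buried dermal stitches of 5-0 or 6-0 poliglecaprone about 3 to 4 mm apart, so one failure can't open the whole wound. Move the leg through its full range before waking the mouse, and loosen more skin if the edges pull. Use only a thin film of glue on top, because glue inside the wound delays healing. Practice on cadavers first, as mouse skin tears easily. In future cohorts, implanting further forward on the flank may prevent most of this.

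Soreness is the next suspect, since meloxicam can wear off well before 24 hours in mice. Ask about 5 mg/kg before incision, repeated every 12 to 24 hours for two to three days, plus local bupivacaine at up to 2 mg/kg and extended-release buprenorphine. Keep the regimen identical across groups.

Cagemates may contribute too, and a short evening video should show who is doing the pulling. Keep familiar groups together on soft paper bedding with food on the floor, separating only for demonstrated chewing or fighting. Check twice daily for three days, then daily until healed, and agree beforehand which gaps need reclosing.

If buried stitches prove too slow, use 7 mm clips away from the leg and interrupted 5-0 or 6-0 nylon near it, removing either at 7 to 10 days. Both mark the skin a little more. Pilot the change in about ten mice.

For the photographs, clip a consistent area and avoid depilatory cream, which can irritate skin and alter hair cycling. Take a baseline image with a ruler and gray card, and record any reclosures, because wounding itself can change regrowth and pigmentation.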